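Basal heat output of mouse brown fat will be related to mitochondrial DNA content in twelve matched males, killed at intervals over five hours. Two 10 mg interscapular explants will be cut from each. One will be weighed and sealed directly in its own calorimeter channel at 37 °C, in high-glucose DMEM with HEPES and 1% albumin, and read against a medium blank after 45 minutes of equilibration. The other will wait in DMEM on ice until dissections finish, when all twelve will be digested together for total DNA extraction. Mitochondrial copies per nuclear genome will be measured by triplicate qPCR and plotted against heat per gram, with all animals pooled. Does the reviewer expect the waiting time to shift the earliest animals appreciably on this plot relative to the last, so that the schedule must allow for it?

The first explant will sit on ice about five hours longer than the last, so what could change its ratio of mitochondrial to nuclear DNA in that time? Replication and mitophagy both require active metabolism and nearly stop close to zero degrees. Even at body temperature, mitochondrial DNA generally turns over across days or longer. Cold stimulates mitochondrial biogenesis in a living mouse's brown fat, but that response relies on sympathetic input and warm, working cells.

Chilled tissue can swell, lose ATP and suffer membrane damage, which would matter if I intended to measure its respiration. From this piece I need only short, amplifiable stretches of DNA. Nucleases are slow on ice, and occasional breaks rarely fall within a qPCR amplicon. Because I digest the whole explant, genomes in damaged mitochondria are recovered along with the rest. Some material may escape from cut cells, but those are a small part of a 10 mg piece, and every piece has cut surfaces. I expect any drift to be smaller than the ordinary scatter from qPCR and from sampling two different bits of the depot.

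On the heat axis, the wait never enters. Each explant goes directly into its own channel and is read after the same 45 minutes, so the first and last are equally fresh. The mice do die at different times of day, and brown fat activity has a daily rhythm. However, much of that depends on nerve activity and fuel supply, which excision and equilibration in a common medium largely remove. A tissue clock could leave some residue, but I have little reason to expect a large effect on unstimulated heat across five hours.

I do not expect the waiting time to shift the earliest animals appreciably. I am confident about the DNA ratio, and slightly less certain that time of day contributes nothing to heat. Digesting each piece immediately would give up a single extraction batch for no likely gain, so I would keep the schedule as written.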